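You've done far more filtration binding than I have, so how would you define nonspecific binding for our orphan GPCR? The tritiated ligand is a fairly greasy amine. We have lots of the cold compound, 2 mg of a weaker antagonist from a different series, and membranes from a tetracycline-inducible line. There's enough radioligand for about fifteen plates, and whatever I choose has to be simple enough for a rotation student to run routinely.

I'd use the antagonist from the other series, after validating it once against uninduced membranes. A greasy amine can bind saturably to filters and unrelated proteins, and its own cold version competes at those sites too, making them look like receptor.

Run a full competition curve and choose a concentration on the bottom plateau, usually about 100 times Ki with radioligand near Kd. Assuming a molecular weight of 400, your 2 mg makes 0.5 mL of 10 mM DMSO stock, enough for 2,500 wells at 10 µM in 200 µL, or 250 at 100 µM.

Spend two plates comparing induced and uninduced membranes with vehicle, antagonist and cold compound, including wells without membranes. The antagonist should bring induced binding down to about the uninduced level. If it also displaces from uninduced membranes, check parental cells, since leaky expression is common.

If the antagonist is too weak or insoluble to plateau, use induced minus uninduced binding at matched protein. The cold compound is also acceptable if it reaches the same floor and displaces nothing from control membranes.

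For the student, freeze single-use aliquots, match DMSO across wells, presoak filters in 0.3% polyethyleneimine and standardize on three quick, ice-cold washes.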